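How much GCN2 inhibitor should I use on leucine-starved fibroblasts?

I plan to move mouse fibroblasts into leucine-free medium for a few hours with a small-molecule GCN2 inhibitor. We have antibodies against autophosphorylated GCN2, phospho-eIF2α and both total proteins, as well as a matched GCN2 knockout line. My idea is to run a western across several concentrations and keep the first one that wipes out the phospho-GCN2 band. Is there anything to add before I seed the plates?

Add the eIF2α blots, and let them decide if the two readouts disagree. The kinase's own band can make a working inhibitor look weak. In human U2OS cells given UVC, A-92 stops the rise in phospho-eIF2α at a dose that leaves most GCN2 autophosphorylation in place, and roughly four times as much raises phospho-eIF2α with no stress at all. Your fibroblasts may show a similar split. Findings vary from lab to lab, so test for it as follows.

1. Prepare vehicle and a twofold dilution series spanning your compound's usual cellular range. Apply each to both complete and leucine-free cultures, keeping the timing of your real experiment.

2. Include the knockout in both media. PERK, PKR and HRI phosphorylate the same Ser51 site, so you need to know how much of the rise belongs to GCN2.

3. Probe the lysates with all four antibodies. For every lane, divide phospho-eIF2α by total eIF2α and call that R.

4. At each concentration, calculate the fraction of the response left: (R starved with drug − R fed with vehicle) / (R starved with vehicle − R fed with vehicle). One means no inhibition, and zero means the rise is gone.

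5. Set your target. It is zero if starvation produces no rise in the knockout. If the knockout still responds, aim for its starved level.

6. Look at the fed cultures that received drug, and discard any concentration that lifts R above the fed vehicle value.

7. Compare the remaining fraction with phospho-GCN2, normalized to total GCN2, across the series.

If the two decline in step, your original rule is fine and either can set the dose. If phospho-eIF2α drops first, start with the lowest concentration that reaches your target and passes step 6, even with a dark phospho-GCN2 band in that lane.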